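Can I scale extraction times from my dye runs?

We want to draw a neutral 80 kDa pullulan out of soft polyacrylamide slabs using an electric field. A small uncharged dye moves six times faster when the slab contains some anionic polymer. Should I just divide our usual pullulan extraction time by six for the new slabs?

That factor may not transfer. Larger molecules can lag in a plain gel yet speed up in an anionic one, changing the ratio severalfold even at low solids. Support comes from gelatin and is mixed, so check your slabs.

Run small, intermediate and roughly 80 kDa neutral tracers in both formulations, in triplicate, using your extraction buffer. For each, subtract the field-off front speed from the field-on speed and divide by that slab's measured field. Compare the formulations size by size, and scale your time using the 80 kDa ratio at equal field.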